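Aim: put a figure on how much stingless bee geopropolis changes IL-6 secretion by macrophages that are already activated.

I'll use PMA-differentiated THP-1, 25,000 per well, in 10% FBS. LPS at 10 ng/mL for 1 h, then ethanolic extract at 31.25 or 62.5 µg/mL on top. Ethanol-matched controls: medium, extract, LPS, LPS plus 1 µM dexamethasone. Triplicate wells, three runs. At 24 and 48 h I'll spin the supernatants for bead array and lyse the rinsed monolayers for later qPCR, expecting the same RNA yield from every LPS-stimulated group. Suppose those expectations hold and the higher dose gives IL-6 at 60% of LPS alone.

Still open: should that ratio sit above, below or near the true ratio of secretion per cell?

The supernatant reports secretion per cell multiplied by the number of cells secreting, so my first thought is that the extract, perhaps together with LPS, could kill or detach macrophages. That would put the measured ratio below the true one. To explain the whole drop, about 40% of the cells would have to disappear early on. At roughly 10 to 20 pg of RNA per cell, 25,000 cells give around 250 to 500 ng, and such a loss would remove 100 to 200 ng. Rinsing removes detached cells, and dead cells soon lose their RNA, so I would see that. Differentiated THP-1 cells barely divide, so regrowth cannot hide it, and survivors would need about two-thirds more RNA each to compensate. Equal yields at both times argue against substantial loss. An unnoticed 10% loss would only move the true ratio from 0.60 to about 0.67.

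Next I wonder about the hour of LPS alone, because any IL-6 released then is beyond the extract's reach and would push the ratio upward. But IL-6 needs transcription and translation, and it accumulates mainly over the following several hours to a day. The first hour probably supplies a percent or so at most, which is negligible beside a 40% drop.

Could the readout saturate and compress the difference? I would roughly expect hundreds of pg/mL to a few ng/mL, which a bead array handles with ordinary dilution. As long as the LPS-only wells fall within the standard curve, the ratio is preserved.

I therefore expect the ratio to sit near the true per-cell ratio. With matched ethanol and equal RNA yields, I would report that 62.5 µg/mL extract lowers cumulative IL-6 secretion per cell by about 40% over the interval measured, with no correction for cell number needed.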